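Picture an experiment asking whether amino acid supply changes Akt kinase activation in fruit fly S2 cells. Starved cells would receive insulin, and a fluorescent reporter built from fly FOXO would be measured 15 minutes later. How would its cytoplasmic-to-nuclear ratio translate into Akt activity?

Phosphorylation exports the reporter, so the ratio measures Akt only when export depends on Akt. In starved human MCF10A cells given epidermal growth factor plus insulin, a FOXO1-based reporter lacks that specificity for about an hour. Any comparable lag in flies would compromise your endpoint.

Therefore, pretreat for 30 minutes with vehicle or an Akt inhibitor at working and several-fold higher doses. Stimulate and image every 5–15 minutes for 2–3 hours, ensuring that medium alone causes no rise. Keep your endpoint if inhibition abolishes the early rise and a second inhibitor agrees. Otherwise, score after it subsides in inhibited cells.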